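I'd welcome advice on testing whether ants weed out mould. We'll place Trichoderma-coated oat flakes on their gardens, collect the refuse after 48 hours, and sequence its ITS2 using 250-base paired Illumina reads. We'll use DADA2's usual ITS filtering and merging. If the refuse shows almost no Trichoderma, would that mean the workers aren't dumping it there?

Your software does some weeding of its own before you see the counts. Any sorting that treats species differently can hide one altogether. In red deer, skinning leaves one worm species mostly on the carcass, so someone examining only hides may never find it.

Here the overlooked material is the failed read pairs. Trichoderma can end up there disproportionately, making diligent ants look idle.

Its forward reads can suffer a steep quality drop midway, enough for standard processing to erase it even when it dominates. Window trimming before filtering recovers it. Once primers are removed, give every library Trimmomatic's paired-end SLIDINGWINDOW:5:20 treatment, keep pairs with both mates, and run DADA2 with truncLen=0 and minLen=50. Sequence a coated flake too, and confirm that its Trichoderma reads merge before interpreting the refuse.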